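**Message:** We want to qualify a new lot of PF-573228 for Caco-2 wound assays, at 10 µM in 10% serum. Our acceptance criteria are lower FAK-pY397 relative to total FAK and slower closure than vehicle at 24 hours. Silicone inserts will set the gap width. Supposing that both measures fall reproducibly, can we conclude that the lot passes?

**Reply:** Uneven starting wounds would be the common complaint, but your inserts standardize those.

Whenever an inhibitor changes a behavior, it is tempting to assume that the signals in between fell too, although interconnected pathways can move the opposite way. In your cells, phospho-ERK may well climb within an hour and stay up all day while FAK phosphorylation and migration drop. Other systems show a fall or no change, so you would need to check early and late before making any claim about ERK.

Your criteria make no such claim. You measure both of them directly, and they are met whichever way ERK moves. If pY397 and closure both fall, accept the lot without further blots.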